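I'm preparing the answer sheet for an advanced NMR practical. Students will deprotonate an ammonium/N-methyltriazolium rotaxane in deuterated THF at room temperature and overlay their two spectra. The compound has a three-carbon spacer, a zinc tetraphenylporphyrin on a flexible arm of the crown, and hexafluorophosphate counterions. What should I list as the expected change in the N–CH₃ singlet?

The stock answer, upfield, comes from compounds that differ from yours in the very thing being measured, the magnetic surroundings of that methyl. Predictions transferred like this lean toward the cases they came from. Neuroscientists meet the problem when they use adult rats to predict the depth at which slow brain waves flip polarity. In pups, different currents dominate, and the flip lies much deeper.

Your "adults" are porphyrin-free shuttles, in which the incoming crown simply adds shielding. An answer sheet based on them would tell every successful student that the experiment had failed.

List a downfield change of roughly 0.6 ppm, which is the known behaviour with a flexibly attached porphyrin. The likely explanation is that the protonated dication is the more compact form, with the porphyrin already shielding the empty triazolium. When the ring moves, the fold loosens, and more shielding is lost than gained. Be lenient about the exact size, and have students prove ring position from the triazolium C–H, about 1.5 ppm downfield, and the methylenes beside the ammonium, about 1.2 ppm upfield.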